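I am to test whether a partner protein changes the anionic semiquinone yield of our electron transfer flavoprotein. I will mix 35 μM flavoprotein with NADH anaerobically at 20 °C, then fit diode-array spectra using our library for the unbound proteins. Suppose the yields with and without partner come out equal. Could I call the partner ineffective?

My fit can choose amounts, but it must accept the shapes I supply. A model denied the right shape bends its free numbers instead, often without complaint. Geneticists meet this when they fit one population expansion to DNA shaped by two: the date follows the dominant event, and the fit can still pass its test.

My imposed shape is the unbound radical's spectrum. If the complex absorbs less, the fitted yield will be too low, and I could dismiss real stimulation.

So equal numbers would settle nothing. A partner can increase semiquinone formation while its binding reduces the absorbance, though I can't assume that this explains a whole cancellation. I'll preform the radical with dithionite, mix in partner at the working concentration without extra reductant, and compare against the separate spectra, summed and corrected for dilution. Electron paramagnetic resonance (EPR) should tell me whether any drop reflects lost radical. My conclusion will rest on calibrated EPR counts of matched endpoints, with and without partner.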